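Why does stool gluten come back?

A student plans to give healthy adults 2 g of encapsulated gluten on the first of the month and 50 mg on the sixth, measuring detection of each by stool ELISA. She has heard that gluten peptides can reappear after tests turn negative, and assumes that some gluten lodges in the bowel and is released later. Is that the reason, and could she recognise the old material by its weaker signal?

The reappearance is real, but its cause is unsettled. After 2 g, excretion generally begins in about a day and dies away over a few more, often with interruptions. A minority of adults are positive about a week after dosing, occasionally with several negative days beforehand. Retention in the gut could explain this, but so could gluten eaten unknowingly. Lesser fluctuations may come from uneven distribution in stool or readings close to the assay limit.

Signal strength will not help her, since late positives reach the levels that a fresh 50 mg produces. Under either explanation, a positive after the second capsule need not have come from it.

She should provisionally treat the first dose as able to produce positives until the ninth. Anyone whose positives after the second capsule all occur by then is "indeterminate, possible carryover", regardless of intervening negatives, and is counted as detected in one reported rate and undetected in another. Because the small dose's three-day window also closes on the ninth, her calendar cannot separate the two. She should reverse the order and begin with 50 mg.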